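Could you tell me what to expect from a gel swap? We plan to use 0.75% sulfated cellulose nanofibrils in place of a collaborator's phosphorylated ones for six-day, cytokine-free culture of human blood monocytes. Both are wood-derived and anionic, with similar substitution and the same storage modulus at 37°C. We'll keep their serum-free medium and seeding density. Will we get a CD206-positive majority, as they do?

Most people would first worry about stiffness, but your matched moduli take care of that.

What concerns me is that a substitute is being accepted because its bulk measurements agree with the original's. Such measurements show that two materials are alike in the respects measured. Living cells may still distinguish them, so a replacement can meet every specification and fail at the biological task.

Your two gels agree in charge sign, substitution and mechanics, yet they present different groups to the monocytes. Expect only about a quarter of the cells to be positive, which is little better than unmodified cellulose. With everything apparently matched, you could lose weeks troubleshooting the antibody, or conclude that your collaborator's method isn't reproducible.

Negative charge isn't enough to predict this induction. Phosphate brings it to roughly 80%, whereas carboxylate reaches about 40% and sulfate about 25%, so an ordinary commercial carboxylated gel wouldn't rescue you either. The ranking is empirical, with no established explanation and only a few donors behind it.

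Ask your collaborator for their material, or source 0.5% phosphorylated fibrils with about 0.84 mmol/g of phosphate. Autoclave for 15 minutes at 121°C. Check any new supply with unstimulated and M-CSF/IL-4 wells from the same donor. To avoid thinning the gel, combine 1.9 mL with just 100 µL of 10× PBS, then fold in 100 µL of concentrated cells before dispensing 40–50 µL per well.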